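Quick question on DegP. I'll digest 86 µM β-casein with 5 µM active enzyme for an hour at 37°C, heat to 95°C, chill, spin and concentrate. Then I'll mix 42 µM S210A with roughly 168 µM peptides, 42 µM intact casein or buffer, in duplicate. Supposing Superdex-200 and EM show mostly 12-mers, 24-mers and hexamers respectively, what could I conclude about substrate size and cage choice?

The first thing I would weigh is leftover casein, because β-casein stays soluble at 95°C and would survive your cleanup. The digest asks each protease subunit to process about 17 casein molecules in an hour, which is reasonable for such a good substrate, so I would expect only traces to remain.

Those traces would have to do a lot. Converting 42 µM S210A makes up to 3.5 µM 12-mers, and the inactive enzyme holds substrate without turning it over. Even one casein per cage would require a few micromolar. If 168 µM counts peptides of roughly 15 residues, it represents about 12 µM original casein, so around a fifth or more would have to escape digestion. A 1% remnant supplies only about 0.1 µM. Traces cannot plausibly explain mostly 12-mers, and a gel would readily reveal gross underdigestion.

The comparison does also vary substrate load. On that estimate, the peptides supply roughly 2.5 mM residues against 9 mM for intact casein. Four peptides per subunit is still an excess over binding sites in principle, but affinity, occupancy and the ability to bridge sites all differ along with length.

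You could conclude that digestion products suffice to convert hexamers into 12-mers, while intact casein favours 24-mers at these concentrations. That supports substrate size influencing cage choice, with the buffer control showing that assembly is substrate dependent. It would not establish that the cage is chosen to fit the substrate's physical bulk; for that stronger claim, start by titrating both substrates across matched mass concentrations.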